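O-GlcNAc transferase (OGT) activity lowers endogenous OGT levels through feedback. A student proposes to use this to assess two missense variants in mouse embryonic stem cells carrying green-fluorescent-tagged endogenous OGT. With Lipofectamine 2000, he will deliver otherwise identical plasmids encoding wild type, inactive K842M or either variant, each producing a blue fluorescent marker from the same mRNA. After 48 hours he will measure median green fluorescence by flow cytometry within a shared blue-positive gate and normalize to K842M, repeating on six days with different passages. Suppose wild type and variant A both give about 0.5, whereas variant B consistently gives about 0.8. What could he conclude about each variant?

I notice that this assay is anchored on two extremes, fully active OGT and an inactive mutant. Applying it to unknown variants assumes that they are delivered comparably and that their activity falls within the range the reporter can resolve.

Could B simply transfect or express less well? The plasmids are otherwise identical, untransfected cells are excluded, and blue comes from the same mRNA as OGT. A shared gate can still contain different blue distributions, but losing over half the suppression would need a substantial shift, repeated on six days. That is unlikely from a single substitution, and he can check it in his existing data by comparing narrow blue bins. Blue does not report how long the OGT protein survives, though. An unstable B would give the same result, which would be a real defect of the variant, although not necessarily a catalytic one.

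I also wonder whether overexpression saturates the feedback, letting a mildly impaired A match wild type. B's intermediate value shows that the assay can register partial function, so this limits sensitivity to subtle defects without undermining the comparison.

I would conclude that A behaves like wild type in this assay, while B has reduced but residual function, lowering the reporter by about 20% against wild type's 50%. That does not mean B has 40% of normal catalytic activity, because the response need not be linear, and a blot of the introduced protein would help separate instability from impaired catalysis. A shows no detectable defect, which does not by itself prove it benign or normal towards every substrate.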